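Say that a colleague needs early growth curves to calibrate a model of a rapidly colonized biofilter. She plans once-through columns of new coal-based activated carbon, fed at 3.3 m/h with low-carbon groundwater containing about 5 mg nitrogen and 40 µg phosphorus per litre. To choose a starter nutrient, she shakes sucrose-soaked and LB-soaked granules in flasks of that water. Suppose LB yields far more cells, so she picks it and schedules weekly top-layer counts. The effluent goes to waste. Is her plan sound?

Flask counts and column counts can rank the same preloads in opposite order. Mineral shortage holds sucrose back in her flasks, yet in columns like hers it gives about five times LB's attached cells at a temporary peak near day eight. Flow may supply the missing minerals, though that is unproven, so the model shouldn't assume it. Any comparison of preloads belongs in replicate columns at her working flow. For fast colonization in this water, she should load with sucrose and count on days four and eight, then keep sampling to capture the decline.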